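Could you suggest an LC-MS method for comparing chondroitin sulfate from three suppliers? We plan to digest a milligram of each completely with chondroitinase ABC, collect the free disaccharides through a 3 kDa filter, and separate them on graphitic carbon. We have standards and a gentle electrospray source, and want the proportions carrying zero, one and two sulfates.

Unequal detector response would trouble most people, but your standards let you calibrate each species.

You are choosing how to ionize something that carries an easily lost group. The customary protective setting can be a poor bargain when it sacrifices other information to prevent a loss that mostly happens later. Chondroitin sulfate glycopeptides are such a case. Negative mode sequences their peptides poorly, while gentle positive spray appears to preserve most sulfate until fragmentation, so one positive run supplies sequence and count.

Your filtrate, though, contains free sugars, with no peptide to sequence. You give up nothing by measuring these acidic molecules as anions, so use ordinary negative mode. Extract the singly charged ions near m/z 378.10 and 458.06, and the doubly charged disulfated ion near 268.50. Match retention times to the standards, and calculate the proportions from their calibration curves.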